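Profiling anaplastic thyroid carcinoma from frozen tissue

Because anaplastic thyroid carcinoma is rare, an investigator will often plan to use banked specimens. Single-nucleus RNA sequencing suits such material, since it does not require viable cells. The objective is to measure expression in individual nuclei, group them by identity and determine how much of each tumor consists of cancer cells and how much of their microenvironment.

Quality filtering can decide the answer. Convention rejects nuclei whose mitochondrial share exceeds about 5%, yet in a proportion of these tumors the majority of nuclei form a cluster above that line. They have acceptable gene counts and span microenvironment and epithelial lineages. The epithelial-derived members are probably malignant, so convention risks a serious underestimate of the cancer.

The procedure is to admit nuclei broadly and judge them afterward. Tissue should have an RNA integrity number of at least 7, and the data should be cleared of ambient RNA and doublets. Ordinary count and gene criteria apply, with a mitochondrial ceiling of 50%, which preserves the cluster but is not an established optimum. Clustering follows regression of mitochondrial content with SCTransform.

The high-mitochondrial cluster, which can outlast regression, is then divided into subclusters. Each is assessed for gene counts, intronic reads and a panel of lineage markers, and only material wanting in all three respects is rejected. Where a 5% limit would remove merely debris or a minor tail resembling the other nuclei, it remains appropriate. Where it would remove a population, calculate composition under the 50% ceiling.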